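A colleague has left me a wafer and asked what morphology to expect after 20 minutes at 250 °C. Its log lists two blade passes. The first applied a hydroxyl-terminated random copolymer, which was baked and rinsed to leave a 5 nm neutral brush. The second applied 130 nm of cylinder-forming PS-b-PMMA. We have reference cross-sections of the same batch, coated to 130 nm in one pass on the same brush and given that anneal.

Two passes make me check what each one deposited. Coating history matters when a block copolymer layer survives beneath another, because each can apparently form domains before the boundary between them heals. The orientation selected then can last through a long anneal, and I would have to reason from the individual thin layers and how they join.

Here the first pass only made the grafted brush. A random copolymer does not form microdomains, and its job is to set the surface preference. All of the block copolymer arrived in one 130 nm coat, so there is no boundary within it and no second layer to order separately.

The reference films are therefore the right comparison. They match in polymer batch, thickness, surface treatment and heating, and I will predict the morphology they show. I will confirm the thickness by ellipsometry, run the planned anneal, and take our routine image to verify the result. This wafer needs no half-thickness controls or series of timed quenches.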